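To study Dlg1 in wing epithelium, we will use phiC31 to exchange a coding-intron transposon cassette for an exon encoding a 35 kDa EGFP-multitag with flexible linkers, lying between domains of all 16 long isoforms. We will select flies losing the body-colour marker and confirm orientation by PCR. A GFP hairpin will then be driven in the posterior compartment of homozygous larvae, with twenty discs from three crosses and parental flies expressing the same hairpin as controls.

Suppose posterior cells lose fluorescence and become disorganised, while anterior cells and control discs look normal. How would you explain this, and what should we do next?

The informative detail is that the larvae are homozygous, so the anterior cells also depend on tagged protein for all their long Dlg1 isoforms. A 35 kDa internal insertion could in principle disturb folding or binding, but a serious defect would affect both compartments, and loss of Dlg1 function conspicuously disrupts disc epithelium. The normal anterior tissue shows that the tagged protein does its job here, as its position between domains and its flexible linkers would favour.

The posterior disorganisation is therefore best explained by Dlg1 knockdown. The hairpin targets the EGFP sequence within the dlg1 transcripts, causing the whole message to be degraded, and no untagged allele is present to compensate. Fluorescence falls as existing protein turns over and is diluted by division. Since Dlg1 works with Scribble and Lgl to maintain basolateral identity and septate junctions, its depletion should disrupt polarity and epithelial architecture. The normal parental discs, which express the hairpin but lack its target, argue against off-target silencing or driver toxicity.

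Next, score the twenty discs by cross, and quantify posterior against anterior fluorescence within each disc. Then characterise the defect in confocal cross-sections, staining for aPKC or Crumbs, E-cadherin, and a septate junction marker such as Coracle. Expect apical markers to spread and junctions to become displaced or lost. Phospho-histone H3 and cleaved Dcp-1 staining will show how much proliferation and cell death accompany the loss of polarity.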